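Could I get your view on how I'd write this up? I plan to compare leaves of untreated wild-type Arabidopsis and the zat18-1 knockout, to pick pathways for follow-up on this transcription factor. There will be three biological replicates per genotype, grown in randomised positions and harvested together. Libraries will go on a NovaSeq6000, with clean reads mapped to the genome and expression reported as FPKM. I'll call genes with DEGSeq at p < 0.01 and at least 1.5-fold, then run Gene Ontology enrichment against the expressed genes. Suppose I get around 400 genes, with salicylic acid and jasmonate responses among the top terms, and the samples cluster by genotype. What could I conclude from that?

DEGSeq's usual tests model the random sampling of reads, which describes technical replicates well. Separately grown plants add biological variation, so its p-values will be optimistic, and an unadjusted 0.01 does not control the false discovery rate. Some of the 400 genes will therefore be false calls. Overturning the pathway result, however, would require coordinated variation unrelated to genotype.

Salicylic acid and jasmonate genes can vary in that way, since they respond to handling, wounding and unnoticed infection. Here, randomised positions and a common harvest remove the obvious systematic causes, and the fold threshold excludes small fluctuations. One stressed plant would tend to stand apart, whereas these samples group by genotype. Provided that the clustering uses all expressed genes rather than the selected 400, a real difference between the lines is the likelier explanation.

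A single insertion line could also carry another mutation affecting defence. That is less likely than an effect of the knockout itself, and a second allele or complementation can settle it during follow-up.

The result would support choosing these pathways for further work. A suitable statement is: "Untreated zat18-1 leaves showed altered expression of approximately 400 candidate genes, enriched for salicylic acid and jasmonate responses, suggesting that ZAT18 directly or indirectly influences these pathways." The write-up should give the direction of change and describe the p-values as nominal. Running the raw counts through DESeq2 or edgeR would give a more defensible, probably shorter, gene list. Direct targets, altered hormone levels and effects on resistance would remain to be tested.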